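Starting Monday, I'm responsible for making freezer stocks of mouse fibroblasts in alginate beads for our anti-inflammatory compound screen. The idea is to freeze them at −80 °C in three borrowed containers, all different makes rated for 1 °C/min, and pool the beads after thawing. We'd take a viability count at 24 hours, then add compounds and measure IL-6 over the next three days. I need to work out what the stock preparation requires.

The screen reads reduced secretion as success, so poorly recovered beads could look like hits. In some cell-laden gels, secretion can fall severalfold after freezing while next-day viability looks normal. That hasn't been established for our beads, but it makes a check worthwhile before I pool anything.

I also can't assume that three makes cool alike, when a shared rating can hide a threefold spread in time. I'll put a thermocouple in a medium-only vial in each loaded container and see whether −10 to −40 °C consistently takes around 30 minutes.

Next I'll divide one bead preparation among the containers and leave some unfrozen. Using one preparation keeps batch variation out of the comparison. With no compounds added, I'll measure dead fraction, cells per bead and IL-6 at 24 and 96 hours, under our normal assay conditions. I want death to stay flat while cells and IL-6 increase.

If every frozen group struggles, I'll revisit storage temperature and cryoprotectant. Otherwise, I'll make the stocks using only the containers whose beads recover well.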